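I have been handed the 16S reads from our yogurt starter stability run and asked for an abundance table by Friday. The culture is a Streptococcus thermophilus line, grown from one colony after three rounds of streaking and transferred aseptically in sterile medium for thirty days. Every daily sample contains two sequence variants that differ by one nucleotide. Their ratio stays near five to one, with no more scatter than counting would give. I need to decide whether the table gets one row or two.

This culture descends from one purified colony. In a mixed community I would distrust a steady ratio, because two organisms sharing a niche can track each other within counting noise. There I would classify both sequences and look for them together in whole genomes before merging. Here the streaking has already removed any partner that could be doing the tracking. The species carries several rRNA operons, and a one-base difference in one of them explains what I see. I will sum the two counts and enter a single row.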